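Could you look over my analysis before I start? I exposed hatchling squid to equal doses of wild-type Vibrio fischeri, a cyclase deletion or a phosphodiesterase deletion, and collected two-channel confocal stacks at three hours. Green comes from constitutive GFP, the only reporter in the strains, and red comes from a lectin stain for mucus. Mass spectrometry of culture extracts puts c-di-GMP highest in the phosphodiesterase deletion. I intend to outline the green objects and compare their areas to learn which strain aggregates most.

Your plan is sound. Aggregate sizes become suspect when cells carry a c-di-GMP-responsive reporter, because the strain that induces it most may have its aggregation disturbed. That situation calls for separate animals with a plain label. Your bacteria already carry only constitutive GFP, and your red signal is a mucus stain, so there is no sensor to induce and no extra group to add.

1. Code the files so that you cannot tell the strains apart while scoring.
2. Subtract background and outline green objects, applying the same threshold rule and minimum size throughout. Use the lectin channel to locate the mucus.
3. Record aggregate count and total area for every squid, entering zero for animals without aggregates.
4. Compare strains with the animal as the replicate, accounting for clutch or experimental day. Show confidence intervals, since aggregation varies widely and modest differences can be hard to resolve.

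Report the size ranking directly from these images. Present the mass spectrometry alongside it, described as c-di-GMP in culture, because levels in the host may differ.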